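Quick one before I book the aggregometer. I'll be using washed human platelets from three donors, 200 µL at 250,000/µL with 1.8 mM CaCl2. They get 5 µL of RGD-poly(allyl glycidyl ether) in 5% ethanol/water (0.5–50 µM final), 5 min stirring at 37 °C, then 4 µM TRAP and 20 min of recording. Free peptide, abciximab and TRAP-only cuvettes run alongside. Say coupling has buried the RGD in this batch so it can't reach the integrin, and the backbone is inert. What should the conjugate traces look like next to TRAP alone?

Let's start with what makes the trace move. TRAP activates PAR1, the platelets change shape and secrete, and activated αIIbβ3 binds fibrinogen to bridge them. RGD inhibits by competing for that integrin. If the RGD is buried and the backbone is inert, we have no competitor, so we only need to ask what else the addition does.

We are adding ethanol, which the TRAP-only cuvette lacks and which can dampen platelet responses. Putting 5 µL of 5% into 205 µL gives about 0.12%, or roughly 20 mM. That could trim a near-threshold response, but substantial inhibition of PAR1-driven aggregation generally takes more. It is also the same at every polymer dose, as is the 2.4% dilution, so it can't create a dose response. Adding 5 µL of vehicle to the TRAP-only cuvettes removes both differences.

We might also wonder about washed platelets with no added fibrinogen. They release their own from α-granules when TRAP activates them, and that normally supports aggregation. A donor who responds weakly to 4 µM would do so with or without conjugate, so the comparison holds within each donor.

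So we expect the conjugate traces to essentially overlie that donor's TRAP-only trace at every concentration from 0.5 to 50 µM. We should see a flat baseline during the five-minute preincubation, a brief shape-change dip in transmission after TRAP, and then a rise with the same slope, maximum and course over 20 minutes. Abciximab should strongly suppress aggregation while leaving shape change, and free peptide should inhibit dose-dependently as far as its potency allows. The conjugate will give us no IC50.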